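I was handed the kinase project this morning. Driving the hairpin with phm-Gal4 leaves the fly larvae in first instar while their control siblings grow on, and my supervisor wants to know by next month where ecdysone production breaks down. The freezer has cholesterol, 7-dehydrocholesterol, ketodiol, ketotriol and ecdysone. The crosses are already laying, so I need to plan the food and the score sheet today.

Above all, I must record how far each larva gets by day 5 at 25°C. Early sterols can buy most larvae one molt even when the whole pathway is weak, so surplus L2s would locate nothing. I'll use L3 fractions in (precursor − vehicle)/(ecdysone − vehicle), provided ecdysone gives plenty of L3s. Normal development on cholesterol would send me toward sterol supply. A sudden jump would mark the last limiting step. Progressive improvement would suggest many weakened enzymes, though I'd want ring gland transcripts before believing that.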